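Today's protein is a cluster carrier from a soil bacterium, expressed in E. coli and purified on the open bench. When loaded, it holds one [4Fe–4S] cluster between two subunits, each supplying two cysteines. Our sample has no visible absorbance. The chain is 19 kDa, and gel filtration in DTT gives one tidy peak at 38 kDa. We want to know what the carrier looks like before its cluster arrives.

You will want to answer "a dimer." But four cysteines that hold a cluster can also hold stray zinc, which has no color and stays put in reductant. Our peak could be two monomers pinned together by a metal.

So first pull hard on that metal. Incubate overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. A quick EDTA wash may not do. Run treated and untreated protein at equal concentrations on one calibrated column in degassed, reducing buffer, and watch for a move to 19 kDa.

Next, change the bridging cysteines to alanine and confirm folding by circular dichroism. That mutant should be monomeric even without chelator.

Finally, remove the chelator and reconstitute overnight without oxygen, using 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide. After desalting, look for colored dimer from the wild type alone.

If all three agree, the carrier is a monomer that its cluster pairs up. The stray metal remains an inference until you do elemental analysis. If the dimer withstands both mutation and verified stripping, it probably has its own interface.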